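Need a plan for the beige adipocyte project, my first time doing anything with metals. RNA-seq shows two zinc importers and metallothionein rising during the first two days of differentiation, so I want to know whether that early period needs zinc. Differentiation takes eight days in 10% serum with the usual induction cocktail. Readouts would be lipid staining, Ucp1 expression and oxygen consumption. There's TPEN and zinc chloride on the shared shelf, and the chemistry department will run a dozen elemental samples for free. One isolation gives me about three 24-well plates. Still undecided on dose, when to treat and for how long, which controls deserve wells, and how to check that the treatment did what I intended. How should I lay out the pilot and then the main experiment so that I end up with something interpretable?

Use one isolation to find tolerated doses for days 0 to 2, then test timing and specificity. Serum binds zinc, so keep one lot throughout. TPEN can also strip copper, which respiration needs, and added zinc blocks that too, so rescue can't identify the metal. Get the cell-permeant Cu(I) chelator PSP-2 for comparison.

- For the pilot, try 0, 1, 2.5, 5 and 10 µM TPEN, 5 µM with equimolar zinc, and 2.5 and 10 µM PSP-2, in triplicate with matched solvent. Use one plate for day 2 viability and cell counts, one for day 2 Mt1 and Mt2 expression, and one for day 8 lipid staining. Choose the lowest TPEN dose that blunts metallothionein induction without cell loss, and the highest harmless PSP-2 dose.
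- For the main experiment, compare vehicle, early TPEN, early TPEN plus equimolar zinc, zinc alone, TPEN on days 4 to 6, and early PSP-2 with and without equimolar Cu(I) preloading, checking viability for both. Use at least three independent isolations. Measure lipid, Ucp1 and Fabp4 to separate beiging from general differentiation, then cell-normalised oxygen consumption in the key groups.
- Spend the elemental samples on day 2 vehicle, TPEN and PSP-2 pellets from three isolations, plus medium and two blanks. Request zinc, copper, iron and manganese, and ask how many cells they need first, as you may have to pool wells.

If PSP-2 mimics TPEN and copper loading abolishes that, copper is implicated. If it lowers copper without effect, zinc is more plausible. Confirm with importer knockdown or Chelex-treated serum, restoring the other metals and comparing with and without zinc. Chelex is also your fallback if every effective TPEN dose is toxic.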